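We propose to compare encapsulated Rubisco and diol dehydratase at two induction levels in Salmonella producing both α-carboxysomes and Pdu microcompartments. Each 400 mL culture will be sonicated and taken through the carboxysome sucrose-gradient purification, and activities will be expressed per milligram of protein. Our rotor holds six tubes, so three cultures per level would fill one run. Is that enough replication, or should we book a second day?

Before counting replicates, notice that two targets must pass through a recovery step designed for one. Anything such a step consistently rejects is missing from every repeat. In genome assembly, a program that separates parental chromosome copies can trim away ends that fail to align, and genes there look absent however often it is rerun.

Here the purification does the trimming, and the dehydratase-containing particles are what goes missing. Extra cultures would only make you more confident, wrongly, that neither induction level supports dehydratase packaging.

Spend the second day on a revised design. Although these compartments are alike in size and share shell proteins, each one's standard purification from Salmonella delivers its own activity and no detectable activity from the other, for reasons still unknown. Grow 800 mL per replicate, halve it before lysis, and apply the unmodified carboxysome and Pdu protocols to separate halves. Test every preparation for both enzymes. Six cultures then mean twelve preparations and twenty-four assays, with three biological replicates per level. Include both levels on each day, and compare them within each protocol.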